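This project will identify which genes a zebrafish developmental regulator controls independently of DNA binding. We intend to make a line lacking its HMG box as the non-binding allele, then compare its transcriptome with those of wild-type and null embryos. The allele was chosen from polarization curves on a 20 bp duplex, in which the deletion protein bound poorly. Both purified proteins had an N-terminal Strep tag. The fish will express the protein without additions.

**Stage 1: Qualify the allele before making fish.** The transcriptome analysis assumes that the untagged deletion cannot bind DNA, which has not been tested. Strep might obstruct a remaining contact while leaving the intact protein, anchored by its HMG box, unaffected. Genes regulated through residual binding would then be mislabelled as independent of it.

We will prepare both proteins with removable tags, cleave and repurify them, and titrate them alongside the original fusions. Probes will be GC-matched duplexes of 20, 40 and 60 bp at about 1 nM in one buffer, because length can also change the verdict. For each, we will compute R = KD(deletion)/KD(intact). A value of R(tagged)/R(untagged) differing from one beyond replicate error will indicate interference, whose likelihood we cannot predict from the limited evidence available. We will also compare oligomeric states.

**Stage 2: Decide.** If binding is lost in all conditions, we will make the line. If the untagged deletion still binds, we will map the remaining surface and redesign the allele before classifying any genes.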